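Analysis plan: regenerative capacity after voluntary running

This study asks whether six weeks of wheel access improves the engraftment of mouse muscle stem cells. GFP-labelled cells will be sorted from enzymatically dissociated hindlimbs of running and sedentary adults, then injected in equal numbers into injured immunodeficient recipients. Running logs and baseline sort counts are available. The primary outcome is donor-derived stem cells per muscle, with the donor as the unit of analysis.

Only preparations protected against digestion-induced p38 and JNK signalling will enter the analysis. This signalling lowers survival and engraftment without any culture, and matching injected numbers cannot correct for it.

Both arms will therefore receive SB202190 (10 µM) and SP600125 (2.5 µM) from mincing until collection from the sorter, with one-tenth doses in harvest medium and washes. Digestion will comprise two 20-minute rounds, with the first round's released cells iced immediately. Because evidence for the graft benefit is limited, separate DMSO-only control preparations will check it locally.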